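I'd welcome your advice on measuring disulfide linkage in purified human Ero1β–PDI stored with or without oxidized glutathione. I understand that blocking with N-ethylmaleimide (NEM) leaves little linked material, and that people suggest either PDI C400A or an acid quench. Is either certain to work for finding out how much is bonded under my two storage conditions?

Yes, C400A raises linkage with Ero1β, as it does with Ero1α. For complex as purified, expect roughly nine tenths linked instead of roughly a seventh. That identifies Cys400 as responsible for most unlinked material. It won't give you wild-type bonding under either condition, because removing the releasing cysteine may make a temporary bond permanent.

Acid quenching followed by alkylation in denaturant has not been demonstrated to work for this complex. If you can't obtain the mutant, try it first on half of a sample and use NEM as usual on the other half.

Otherwise, store wild type and C400A in both buffers. Reduce one aliquot of each to check that the partners are near 1:1, which confirms composition only. Give equal aliquots 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer, and heat for 5 minutes at 95°C. Check that the linked bands line up.

For each storage condition, state that bonding is no lower than the wild-type reading, and put the ratio and mutant reading in neighboring columns.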